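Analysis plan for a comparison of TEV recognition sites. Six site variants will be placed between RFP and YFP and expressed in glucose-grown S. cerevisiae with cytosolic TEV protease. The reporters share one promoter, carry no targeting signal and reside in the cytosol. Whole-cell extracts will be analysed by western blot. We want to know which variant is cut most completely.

The primary outcome will be the fraction cleaved on the blot. That choice would need validation if cleavage were standing in for peroxisomal import, since fast and slow targeting tags can look equally cut while RFP imaging separates them, at least for one reporter assessed without quantification. Our reporters have no tag and share a compartment with the protease throughout. Cleavage is itself the quantity of interest, so the blot measures it directly.

We will harvest three independent cultures per variant at matched density and extract them by alkaline treatment and boiling, which makes cutting during extraction unlikely. Each reporter will also be run without protease to identify background breakdown.

Blots will be probed for YFP and recorded within the detector's linear range. After background subtraction, the fraction cleaved will be the YFP fragment signal divided by the sum of the fragment and full-length signals. If all variants are almost fully cut, we will repeat with less protease.

We will rank the sites by mean fraction cleaved and select the highest, with no localization assay required.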